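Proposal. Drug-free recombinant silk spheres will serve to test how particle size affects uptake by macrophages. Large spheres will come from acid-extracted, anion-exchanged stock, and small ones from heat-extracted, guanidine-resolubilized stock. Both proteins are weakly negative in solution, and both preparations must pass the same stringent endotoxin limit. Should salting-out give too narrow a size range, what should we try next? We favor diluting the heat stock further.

Review. Endotoxin is the customary objection to macrophage work with bacterial proteins, but your limit addresses it. I am more concerned that the particles will have separate manufacturing histories, and are presumed alike because their raw materials look similar. Modest differences between free chains can grow or invert on assembly, possibly because different residues end up outside.

Acid-extracted silk is the less negative in solution, yet its spheres can be porous and about twice as negative. They also appear to bind roughly 1.7 times as much of the cationic drug doxorubicin, so the difference can matter for adsorption. Dilution would widen your size range without reliably closing that charge gap, and you could credit size with an effect of surface.

Instead, put both stocks through 20% ammonium sulfate precipitation, redissolve in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. This aligns sphere size and appearance, although matching charge and binding remain unproven. Then pool the stocks and generate your sizes by varying silk concentration alone. Before any cells are exposed, examine every size class by electron microscopy and measure its zeta potential in 10 mM NaCl.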